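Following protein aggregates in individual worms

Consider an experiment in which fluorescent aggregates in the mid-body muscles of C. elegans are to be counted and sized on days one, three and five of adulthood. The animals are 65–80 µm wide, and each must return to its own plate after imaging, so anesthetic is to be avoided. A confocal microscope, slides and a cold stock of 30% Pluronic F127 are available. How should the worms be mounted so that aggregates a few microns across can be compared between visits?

Mount the animals in the gel and flatten them to a gap of 30 µm. Although set F127 looks solid, adults keep crawling in it. Near 25°C, the uncompressed mid-body moves roughly 100 µm in five seconds, so an aggregate may be smeared, missed or counted twice. A gentler squeeze with 40 µm spacers still allows about 25 µm. With 30 µm spacers, mid-body and tail motion falls to 1–2 µm per five seconds, though the nose goes on swinging.

Suspend 30 µm polystyrene beads in 30% w/v F127 and keep the mixture liquid at 4°C. Place the worm in 10 µL of buffer on a slide, then apply the suspension around the drop and on a coverslip. Within two minutes, press the coverslip evenly down onto a single layer of beads. This pressing is essential, because the beads only define the gap. Let the gel set at room temperature. Do not substitute buffer, which holds much less well, or 15 µm beads, which burst adults.

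Aim to finish in about ten minutes, since an hour slows later thrashing by about a fifth. Lift the coverslip, dissolve the gel in buffer and return the animal to its plate.

Is this certain to give measurable aggregates? The large reduction in body movement and good recovery from a brief mounting are a sound basis for planning. Whether the smallest aggregates can be sized needs checking, because internal structures still shift a few microns. Results also differ between laboratories, including on whether gel alone holds worms. Record a short time-lapse of spare adults in gel with and without compression, and compare aggregate movement during one stack with the smallest detail to be measured. Use that comparison to set the stack duration, then mount in gel with 30 µm spacers at every visit.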